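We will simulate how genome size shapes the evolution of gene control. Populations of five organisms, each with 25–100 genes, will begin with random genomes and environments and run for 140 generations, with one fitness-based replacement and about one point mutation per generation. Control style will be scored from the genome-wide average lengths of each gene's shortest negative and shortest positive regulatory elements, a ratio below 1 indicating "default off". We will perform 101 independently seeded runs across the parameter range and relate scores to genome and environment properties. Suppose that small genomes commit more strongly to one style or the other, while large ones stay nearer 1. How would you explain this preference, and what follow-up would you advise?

The first consideration is how much evolution these runs allow. About 140 mutations are spread over five organisms with 25–100 genes each, and many will miss the shortest regulatory elements or be lost through replacement. With only five individuals, drift also overwhelms modest fitness differences. Final genomes will probably retain much of their random starting character. Chance in individual runs would merely blur a trend across 101 seeds, unless its size depended on the parameter being studied.

Here it does. The score is a ratio of two averages over genes, and the scatter of an average falls with the square root of the number of genes. With roughly independent genes, a 25-gene genome will scatter about twice as widely as a 100-gene genome. For illustration, if element lengths vary by 30% between genes, the ratio will have a standard deviation of roughly 0.085 at 25 genes and 0.042 at 100. Small genomes will thus land farther from 1 in both directions before any selection occurs. Each mutation also moves a small genome's average further, and the fixed mutation supply gives it four times as many hits per gene. These effects predict exactly the supposed pattern, and more runs would only make it more convincing.

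The apparent preference is therefore most likely sampling variation from averaging over fewer genes, and it is not evidence that small genomes are selected to commit to a style. The follow-up should score the genomes at generation zero and repeat the runs with random replacement in place of fitness-based replacement. Subsampling 25 genes from the large genomes should also reproduce much of the small genomes' spread. Log ratios should then be compared with the neutral distribution for each genome size. Only an excess over that distribution would warrant an adaptive explanation, best pursued with larger populations, longer runs and a constant mutation rate per gene.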